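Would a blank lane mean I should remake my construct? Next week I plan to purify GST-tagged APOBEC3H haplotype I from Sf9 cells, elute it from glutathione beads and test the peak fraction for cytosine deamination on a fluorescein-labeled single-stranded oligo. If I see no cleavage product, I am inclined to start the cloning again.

No. This fusion from Sf9 cells deaminates DNA while on glutathione beads but gives no detectable activity after elution, for reasons still unexplained. Test washed beads straight away, since their activity declines at 4°C.

Incubate a 50% slurry for two hours with 100 nM oligo carrying one cytosine, just after a thymine. Follow with uracil DNA glycosylase and mild alkali, then look for a shorter band on a denaturing gel. Run inactive E56A mutant beads and a uracil-containing oligo as controls. Keep your construct and judge it on fresh beads.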